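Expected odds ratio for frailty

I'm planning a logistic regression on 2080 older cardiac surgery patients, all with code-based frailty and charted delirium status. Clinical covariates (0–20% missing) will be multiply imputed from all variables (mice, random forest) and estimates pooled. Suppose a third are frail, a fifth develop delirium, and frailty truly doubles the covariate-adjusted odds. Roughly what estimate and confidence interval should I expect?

Your assumptions give about 693 frail patients and 416 delirium cases, with risks near 28% in the frail and 16% in the rest. The four cells are roughly 192, 501, 224 and 1163, giving a log odds ratio standard error of 0.11, or roughly 0.12–0.14 after adjustment.

Besides filling gaps, imputation can blur a confounder and leave some of its effect attributed to frailty. However, it never alters your exposure or outcome, both inform the imputations, and each covariate is at least 80% observed. Manufacturing a doubling would require implausibly strong confounding hidden in the missing values. A shift of a few percent is more likely, and pooling should widen the interval only slightly.

Coding and charting also do more than record status, since they can misclassify it. Missing a quarter of delirium cases equally in both groups would only lower the odds ratio to about 1.9, and there is no such dilution if your assumed doubling refers to the recorded variables.

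Expect a pooled adjusted odds ratio near 2.0, with a 95% confidence interval of roughly 1.55 to 2.6. Your own point estimate could fall anywhere in about that range, but its interval should almost always exclude 1.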